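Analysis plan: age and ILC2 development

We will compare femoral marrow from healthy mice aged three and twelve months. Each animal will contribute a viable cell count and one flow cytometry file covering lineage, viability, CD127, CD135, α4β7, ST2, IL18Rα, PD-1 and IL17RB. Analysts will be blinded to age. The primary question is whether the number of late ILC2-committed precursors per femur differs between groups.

The endpoint will be the Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ share of live singlets, multiplied by viable cells per femur. No α4β7 threshold will be applied, since expression wanes with the onset of IL17RB and the customary positive gate would omit most targets. IL18Rα positivity is required because committed cells keep this receptor until after ST2 emerges.

As this staging is provisional, we will inspect α4β7 on the counted cells at both ages and report, by backgating, what proportion a positive gate would have excluded.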